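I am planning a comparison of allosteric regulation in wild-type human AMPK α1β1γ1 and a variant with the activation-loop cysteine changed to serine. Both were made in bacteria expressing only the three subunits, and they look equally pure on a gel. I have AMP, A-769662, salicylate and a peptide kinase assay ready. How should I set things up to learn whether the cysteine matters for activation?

The usual first move is to equalise protein concentrations and titrate each activator. That would probably make the cysteine look necessary for drug binding. Bacterial wild-type already has phosphate on a large share of β1-Ser108, stabilising the drug site, but C176S fails to acquire it. You would be changing two things at once.

First, confirm that your substitution is at Cys176, two residues beyond the conventional Thr172. The evidence is sparse and does not cover other cysteines.

Next, establish your starting point by immunoblotting, with a CaMKK2-treated wild-type lane for reference. Total α1 and β1 should agree, pThr172 should be absent from both untreated samples, and only the variant should lack pSer108.

Most importantly, remove that difference. To study the unphosphorylated enzymes, dephosphorylate both and test AMP and A-769662 in combination. To study the activated enzymes, expose both to CaMKK2 and MgATP until neither site gains further phosphate, then titrate each activator alone. Verify occupancy by mass spectrometry if you can.

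Attribute a direct role to the cysteine only for differences that survive this matching.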